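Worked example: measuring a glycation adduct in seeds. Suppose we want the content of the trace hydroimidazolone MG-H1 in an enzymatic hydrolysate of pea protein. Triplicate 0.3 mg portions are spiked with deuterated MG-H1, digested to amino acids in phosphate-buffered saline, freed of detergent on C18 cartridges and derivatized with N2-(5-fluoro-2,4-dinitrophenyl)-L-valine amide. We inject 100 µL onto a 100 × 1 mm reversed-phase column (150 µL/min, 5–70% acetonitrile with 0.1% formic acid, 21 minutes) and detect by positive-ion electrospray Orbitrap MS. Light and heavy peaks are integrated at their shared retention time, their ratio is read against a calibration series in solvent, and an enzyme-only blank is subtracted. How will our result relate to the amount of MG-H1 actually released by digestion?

Isotope dilution measures an analyte against a known amount of a chemically almost identical partner. Because the deuterated MG-H1 goes in before digestion, it accompanies the released adduct through the cartridge, derivatization and injection. Any loss or incomplete reaction in those steps removes the same fraction of each and leaves their ratio unchanged.

The digest also contains a huge excess of ordinary amino acids, along with salts and leftover reagent, so we might wonder whether something eluting with MG-H1 will suppress its ionization. It may well do so, but to bias the result it would have to suppress the light and heavy forms differently. Here they share a retention time, so they enter the spray together and meet the same competitors. If, for illustration, suppression removed 70% of the signal, light and heavy areas of 1,000 and 2,000 would become 300 and 600. The ratio is 0.5 either way. Weaker peaks can cost some precision, but as long as they can be integrated, the calibration in solvent still applies to the digest.

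We therefore convert each ratio to an amount, subtract the enzyme-only blank to remove MG-H1 contributed by the proteases themselves, and divide by 0.3 mg to obtain the content per milligram of protein. **The result will match the amount of MG-H1 released by digestion, within ordinary experimental error**, and the spread of the triplicates will indicate its precision.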